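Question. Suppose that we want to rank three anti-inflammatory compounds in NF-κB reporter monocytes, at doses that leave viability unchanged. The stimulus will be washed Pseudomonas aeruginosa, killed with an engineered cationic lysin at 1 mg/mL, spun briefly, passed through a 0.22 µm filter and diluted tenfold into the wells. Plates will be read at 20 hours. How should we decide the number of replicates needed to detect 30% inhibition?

Model answer. Toxicity posing as inhibition is the usual concern, but these doses leave the cells healthy. More important is that the stimulus is sorted by size before anyone measures its strength. Whenever recovery depends on physical form, a class of the target can end up in the waste. In mapping protein-bound bacterial DNA, collecting just one layer of an extraction under-recovers certain silenced regions in some species, probably because their complexes settle elsewhere.

Here the collected fraction is the filtrate, and the missing class may be inflammatory debris that the lysin has bound into aggregates. If the stimulus falls to baseline, there is nothing to inhibit, and no number of replicates will rank the compounds.

Filtering lysin supernatant at 0.22 µm can erase its NF-κB signal. The evidence covers only one enzyme and strain, so run a pilot before fixing the sample size. Leave most of the supernatant unfiltered, filter a matched portion for comparison, and keep some whole lysate to check the spin. Plate 100 µL of each with residual lysin neutralised, requiring no colonies after at least a night at 37°C. Assay several dilutions in triplicate, on independent preparations. Then calculate replicate numbers from the response above vehicle, and its variation, using unfiltered supernatant, or whole lysate if spinning also costs activity.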